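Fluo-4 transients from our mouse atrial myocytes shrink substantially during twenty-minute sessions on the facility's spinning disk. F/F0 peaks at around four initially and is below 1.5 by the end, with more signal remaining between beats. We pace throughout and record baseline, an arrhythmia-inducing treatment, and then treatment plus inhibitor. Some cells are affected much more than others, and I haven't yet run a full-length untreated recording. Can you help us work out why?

My first suspicion is rising diastolic calcium from light damage, your treatment or both. Bleaching or dye leakage alone would dim the signal between beats. If you recalculate F0 for each recording, a rising baseline also shrinks F/F0: an unchanged peak over a tripled baseline turns four into 1.3. Start by replotting raw, background-subtracted diastolic and peak fluorescence, and check whether the drift begins before treatment.

Next, run the full twenty minutes with pacing and vehicle changes, imaging some cells as usual and others, in a separate dish, only briefly at the start and end. Decline only with usual imaging implicates light. If both groups hold steady, suspect the treatment, and if both decline, look at loading and cell conditions.

For light damage, reduce laser power, bin the camera and record five to ten seconds per condition, with the shutter closed in between. Find and focus cells in transmitted light.

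If treatment is responsible, lower its concentration three- to tenfold or shorten exposure until cells show extra events but still relax. Waves and progressive shortening support calcium overload, which an inhibitor may be unable to reverse, so test pretreatment too.

If even minimally imaged controls decline, perfuse continuously at a steady temperature and pace at 0.5 to 1 Hz with biphasic pulses about 20% above threshold to limit electrolysis. Try loading with 2 to 5 µM Fluo-4 AM for twenty minutes at room temperature, followed by twenty minutes for de-esterification. Continued de-esterification or dye in organelles can raise resting fluorescence, with a patchy signal in a relaxed cell suggesting the latter. Differences in loading and isolation damage could also explain the variation between cells.

Should drift persist, compare separate groups in short recordings at matched times, or use Fura-2 on a ratiometric rig. Hold off interpreting the inhibitor data for now, because it always comes last, when rundown could either mimic or hide an effect.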